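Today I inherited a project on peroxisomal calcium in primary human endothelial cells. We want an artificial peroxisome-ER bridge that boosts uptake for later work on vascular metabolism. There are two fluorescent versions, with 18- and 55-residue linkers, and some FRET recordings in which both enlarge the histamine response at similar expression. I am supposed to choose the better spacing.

I cannot choose from these recordings. Native ACBD5 contacts could be supporting a construct that would fail alone. Similar expression is also weak reassurance, since a linker can change both delivery to peroxisomes and their location. A poorly delivered short tether would make a narrow gap look bad.

First, I will set up six conditions: each tether and a non-bridging control, with either control or ACBD5 siRNA. The siRNA goes in 72 hours before imaging, and the tether and sensor plasmids 24 hours before.

Second, I will blot for ACBD5 and track peroxisomes at 50 ms intervals, expecting detached ones to move faster. Tracking must precede stimulation, which slows them.

Third, I will measure each cell's fraction of tether on peroxisomes and their distance from the nucleus, where the ER may behave differently. I will compare constructs within their shared range of peroxisomal tether signal.

Fourth, I will add 100 µM histamine in calcium-free buffer, allow recovery, and add 1 mM calcium. Depletion should weaken uptake after ER release while largely sparing uptake after plasma membrane entry.

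Fifth, I will report baseline, peak and peak minus preceding baseline, then repeat with a cytosolic sensor. Tethers can lower the resting ratio, enlarging the rise without raising the peak.

Sixth, I will test the interaction of tether and depletion, counting independent transfections as replicates, and see whether differences survive at comparable targeting and position.

Finally, I will credit spacing only if electron microscopy shows distinct gaps while targeting, position, contact extent and cytosolic responses are comparable. Otherwise I am simply choosing a construct, whose advantage might also involve rigidity or room for channels.

Support for all this is limited to one construct pair in HeLa cells, with no established best gap and no validation of the matching. I will pilot it in our cells to estimate effect sizes.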